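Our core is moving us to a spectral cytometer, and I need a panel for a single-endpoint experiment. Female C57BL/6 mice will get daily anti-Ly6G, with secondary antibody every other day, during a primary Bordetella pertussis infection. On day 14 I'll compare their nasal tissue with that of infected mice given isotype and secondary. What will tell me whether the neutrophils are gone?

Most people would start with one total neutrophil gate. That can overlook a remaining population on any cytometer, because this regimen suppresses nasal Siglec-F+ neutrophils more steadily than Siglec-F− ones. Not every lab gets the same result, so confirm it in your animals.

Include surface Siglec-F, then fix, permeabilise and stain Ly6G inside the cells. Spectral unmixing cannot recover an epitope masked by injected antibody. Divide CD11b+ Ly6G+ events by Siglec-F and compare each subset's absolute count with your day 14 controls. Describe as depleted only a subset that convincingly meets your preset target.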